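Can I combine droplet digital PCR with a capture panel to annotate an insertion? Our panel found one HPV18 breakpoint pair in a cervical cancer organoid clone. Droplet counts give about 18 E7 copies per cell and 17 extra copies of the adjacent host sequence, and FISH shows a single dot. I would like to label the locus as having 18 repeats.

Not yet. Droplets count copies regardless of arrangement. A virus-only tandem array could coexist with yours, with its two junctions missed by capture, its dot merged or faint, and its copies hidden within measurement error.

Run a virus-probed Southern blot with an enzyme cutting HPV18 once. Multiply 18 by the junction bands' fraction of total signal to estimate your locus's share. Genome-length bands indicate tandem repeats or episomes, which a noncutting digest distinguishes. Confirm by fiber-FISH with viral and flanking probes, making sure to score fibers that show only virus.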